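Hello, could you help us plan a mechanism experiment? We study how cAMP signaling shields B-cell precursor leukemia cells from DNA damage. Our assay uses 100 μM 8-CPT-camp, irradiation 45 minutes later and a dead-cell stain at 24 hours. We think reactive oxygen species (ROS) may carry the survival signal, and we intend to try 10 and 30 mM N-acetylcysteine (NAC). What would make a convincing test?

Start by swapping NAC for ascorbate. Combined with your agonist, those NAC doses can kill from about a third to most of the cells with no irradiation at all. The effect seems separate from scavenging, yet it would pass for a dose-dependent loss of protection. Nor is there evidence that using less NAC avoids it.

1. Compare unirradiated cultures given vehicle, agonist, ascorbate or both. Reject any scavenger whose combination is clearly deadlier than the single agents, however harmless it is alone. Do not just subtract the excess.
2. Give 100 μM ascorbate an hour before the agonist, then follow your schedule with all four groups, irradiated and unirradiated.
3. Use CellROX Green two hours after irradiation to verify that ascorbate suppresses the ROS your treatment generates.
4. Express killing as 1 − (irradiated viability / matched unirradiated viability). The amount by which the agonist lowers this is your protection.

Losing protection along with ROS supports your idea and deserves a repeat with another compatible scavenger. Keeping protection despite lower ROS counts against it.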